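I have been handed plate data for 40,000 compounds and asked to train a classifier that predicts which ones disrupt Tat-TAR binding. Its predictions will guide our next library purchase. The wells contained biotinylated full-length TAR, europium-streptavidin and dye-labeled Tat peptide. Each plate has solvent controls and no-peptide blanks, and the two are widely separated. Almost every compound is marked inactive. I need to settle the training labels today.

My labels only mean something if a real inhibitor could have lowered this signal. The blanks cannot tell me that, since omitting peptide removes specific and nonspecific binding alike. Streptavidin detection can make Tat-TAR bright but hard to displace, even with biotin on the RNA, and full-length TAR can keep signaling without its binding bulge. I could be teaching the model that true inhibitors are inactive.

I will request one control plate first. The acceptor/donor ratio should approach the blank when either labeled partner is replaced by its mutant, meaning bulge-deleted TAR or arginine-substituted Tat. It should also drop substantially with a tenfold excess of unlabeled wild type and hold steady with unlabeled mutants. The evidence against streptavidin is limited to one pair and buffer, so our format could pass.

If it fails, no normalization will recover the missing inhibitors. I will ask for a rescreen using FLAG-Tat, europium anti-FLAG and a short Cy5 hairpin, checked the same way. I would train on those data even at only five times background.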